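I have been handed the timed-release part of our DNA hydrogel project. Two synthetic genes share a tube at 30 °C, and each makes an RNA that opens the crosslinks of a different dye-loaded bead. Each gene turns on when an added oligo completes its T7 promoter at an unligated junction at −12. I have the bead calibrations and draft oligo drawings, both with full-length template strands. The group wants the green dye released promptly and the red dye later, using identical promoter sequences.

My first thought is to lower the polymerase, but that would slow both genes. I need something that acts on one gene, and the junction gives me that choice.

Both drafts keep the template whole, so both leave a non-template nick. That looks safe because the template is what gets read, but at −12 it is the slow arrangement. A template nick should behave almost like an unbroken promoter, while a non-template nick should take about twice as long to deliver the same RNA. So the red gene can stay as drawn, and I need to rebuild the green one.

For green, I will run one continuous non-template strand from the docking arm through the promoter to the end of the transcribed region. Its template partner will cover the transcribed region and stop with its 3′ end at −12. The activator will bind the arm stably and fill in the remaining template bases. Each gene gets at least one equivalent of its own activator, with distinct arms to keep them independent.

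Next I need a timing estimate. If transcription is steady and binding is fast and one-to-one, half the crosslinks open at lag + (free inhibitor + half the crosslink concentration)/RNA production rate. We add no inhibitor, so that term is zero. Diffusion into the beads could add time, and dye release may not track crosslink opening exactly.

I will therefore check in solution first. For each transcript, I will compare both nick placements with intact and activator-free controls, all from one enzyme batch. I will vary DNA up to about 100 nM and polymerase from 1 to 4 U/µL, noting onset and half-response times. Then I will follow the beads continuously, since both could be empty by morning.

The twofold figure has only thin, indirect support, so I will wait for those curves before promising a particular gap between colors.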